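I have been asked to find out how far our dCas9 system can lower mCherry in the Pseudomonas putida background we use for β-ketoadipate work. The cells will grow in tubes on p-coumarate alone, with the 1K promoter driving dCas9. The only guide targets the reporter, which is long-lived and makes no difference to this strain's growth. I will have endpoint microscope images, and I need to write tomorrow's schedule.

The host and carbon source make me pause over when to add IPTG. With a pcaIJ guide, I would wait until exponential growth began, because dosing at inoculation gives less β-ketoadipate. One untested explanation is that induction during lag favors poorly repressed cells that grow faster.

But my guide hits mCherry. A cell that stays red grows no faster than one that goes dark, so there is nothing to enrich it. Nor am I measuring a minimum growth rate that aging medium might affect.

My real constraint is dilution. Blocking transcription leaves existing mCherry in place, and each division only halves it. Even with perfect repression, an eighth remains after three doublings. I want more than six, with repression acting through all of them.

I will use an inoculum small enough to allow seven or eight doublings, and image uninduced and non-targeting cultures at similar density and identical exposure. Cells without the reporter will supply the background. IPTG goes into the tubes tomorrow at the same time as the cells.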